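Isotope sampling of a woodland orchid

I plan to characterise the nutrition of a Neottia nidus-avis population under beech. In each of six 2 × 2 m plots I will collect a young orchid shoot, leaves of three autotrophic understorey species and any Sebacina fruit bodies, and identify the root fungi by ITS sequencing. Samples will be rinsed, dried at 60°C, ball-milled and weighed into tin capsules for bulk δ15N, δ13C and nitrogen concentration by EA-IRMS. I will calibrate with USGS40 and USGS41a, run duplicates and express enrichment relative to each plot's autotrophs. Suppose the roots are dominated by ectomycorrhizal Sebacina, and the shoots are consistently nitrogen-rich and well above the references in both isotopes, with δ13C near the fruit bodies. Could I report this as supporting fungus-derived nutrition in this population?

Consider the route a carbon atom would take into this orchid. A beech leaf fixes it, the tree sends it below ground, and an ectomycorrhizal fungus builds it into tissue typically richer in carbon-13 than shaded leaves. The fungus also tends to retain nitrogen-15 while passing lighter nitrogen to the tree. If the orchid feeds on that fungus, we expect nitrogen-rich shoots enriched in both isotopes, just as described.

Could a young shoot mislead us because it is living on reserves? Stored carbon and non-photosynthetic tissues can be somewhat heavier than leaves, which would matter in a green orchid that later feeds itself. But Neottia nidus-avis spends years underground, lacks green leaves and has no meaningful photosynthetic carbon gain. Its reserves came by the same route as its current supply, so early sampling does not catch an unrepresentative nutritional phase.

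Next we look at the references. Deep shade and soil-respired carbon dioxide make understorey leaves isotopically light, widening the gap. However, that would not explain the nitrogen enrichment together with the carbon match to the fungi, and three reference species within each plot limit local and species effects. The fruit bodies might belong to different Sebacina individuals or species from those in the roots, so we treat them as an approximate comparison. That is sufficient because we are not calculating an exact dietary fraction. Likewise, ITS alone shows only presence, but here it is paired with independent chemical evidence.

After picking, the shoot respires briefly until drying stops it, which should barely shift its bulk composition. Drying at 60°C retains essentially all the relevant carbon and nitrogen, and the two standards provide a wide calibration span.

Yes, we can go ahead as planned and report those results as supporting fungus-derived nutrition in this population. I am confident that the risk of misreading them is low, because the isotopes, nitrogen content, fungal identity and the plant's biology all point the same way.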